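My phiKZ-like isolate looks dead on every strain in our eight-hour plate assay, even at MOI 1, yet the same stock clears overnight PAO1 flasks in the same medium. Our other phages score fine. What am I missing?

My best bet is that eight hours is too short. PhiKZ-like phages multiply relatively slowly, and infected cells can keep gaining mass, so OD may track the control for hours before falling. Some jumbo phages, though not all, lyse a culture only after the control reaches stationary phase. Your flasks get all night to clear, while the plate stops early, and an area-under-the-curve score barely registers a drop near the end. Check the raw curves for a late plateau or dip, then extend both the run and the scoring window to 24 hours, or longer if OD is still falling.

The next possibility is that conditions in the wells don't suit it. Even in the same medium, Pseudomonas becomes oxygen-limited sooner in a plate, and growth may slow before this phage catches up. Try 100 to 150 µL per well with continuous shaking, starting from log-phase cells at about 10^6 CFU/mL. Also, if your flask PAO1 isn't on the panel, you may simply be seeing a narrow host range, since even PAO1 sublines differ in susceptibility.

One experiment should separate these. Retitre the stock, since a weak one could still clear a flask overnight, then infect a culture of your flask PAO1 at MOI 1 and split it between a flask and a plate, with uninfected controls for both. Add wells at MOI 0.01, 0.1 and 10, and compare the vessels at 8 and 24 hours. If both clear late, it is timing, and you should score all your phages by area relative to control from 0 to 24 hours, reporting lysis time and the fall from peak OD separately. If only the flask clears, work on aeration and inoculum. If both clear early, look at your panel strains and original dose. Inspect the wells by eye too, because clumps and biofilm can keep OD high despite killing.

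If the plate still shows nothing, titre the well supernatant at the start and end, as a hundredfold rise demonstrates replication whatever the OD does. You can then determine host range by efficiency of plating. Use about 0.3% top agarose, because jumbo phages diffuse poorly and their plaques are easily missed in standard overlays.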